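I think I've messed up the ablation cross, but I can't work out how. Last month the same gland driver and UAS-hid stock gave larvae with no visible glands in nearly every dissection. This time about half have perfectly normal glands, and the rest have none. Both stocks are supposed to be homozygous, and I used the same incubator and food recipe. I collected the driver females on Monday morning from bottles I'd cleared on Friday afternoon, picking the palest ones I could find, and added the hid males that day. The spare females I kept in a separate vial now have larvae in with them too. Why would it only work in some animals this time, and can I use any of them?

Your driver females almost certainly weren't all virgins, and the larvae in the spare vial are the giveaway, since unmated females lay eggs that never hatch. Females start mating about eight hours after eclosion at 25°C, so a weekend is far too long, and paleness alone is an unreliable guide. Those that had already mated with their brothers produced driver-only larvae with normal glands, while offspring of the hid males lost theirs. That fits your all-or-nothing result.

The glandless larvae should be the right genotype, so you can use them where you confirm ablation in each animal by dissection. Don't use the normal ones as controls, because you haven't confirmed their genotype. I also wouldn't use this cross for survival, growth, timing or ablation efficiency, or anything that pools undissected animals.

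Set it up again, clearing every adult from the bottles, including any stuck in the food or plug. Collect within six to eight hours at 25°C, or about sixteen hours overnight at 18°C. Look for the dark meconium spot in the abdomen as well as pale colour. Hold the females in small groups for three or four days and only use those from vials with no larvae, then cross about ten to five hid males. Collecting morning and evening through the week will give you a checked supply for Monday.

If normal glands still turn up with proven virgins, check both stocks for a floating balancer or contamination, since a heterozygous parent would also give you about half. Look for markers such as Curly, Stubble or Tubby and for unexpected eye colours, then set up several single-pair crosses. A roughly even split within one family points to a heterozygous parent, and you should then reselect that stock or go back to a backup copy.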